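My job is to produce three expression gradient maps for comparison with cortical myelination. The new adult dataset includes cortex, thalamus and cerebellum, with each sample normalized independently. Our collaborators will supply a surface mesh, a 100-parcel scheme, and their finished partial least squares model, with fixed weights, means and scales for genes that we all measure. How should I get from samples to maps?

A cortical target with data from several structures makes me pause over when to subset. When axes are being learned, dissimilar regions probably help to orient them, and removing noncortical tissue before fitting expression against position can weaken the eventual account of myelination.

But that requires a fitting step, and I have none. The weights and scaling are fixed, and each sample is normalized by itself. A cortical sample gets exactly the same score whether or not a cerebellar sample sits in the next row.

I'll simply load the cortical samples, apply the supplied means and scales, and multiply by the supplied weights. Then I'll interpolate onto the mesh by distance weighting, average scores and myelination in the same 100 parcels, and fit the three gradients jointly.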